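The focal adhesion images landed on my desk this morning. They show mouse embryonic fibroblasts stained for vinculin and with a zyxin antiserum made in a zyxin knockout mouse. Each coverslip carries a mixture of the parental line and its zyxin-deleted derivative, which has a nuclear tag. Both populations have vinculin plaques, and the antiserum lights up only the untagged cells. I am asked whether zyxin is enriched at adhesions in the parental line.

I should measure enrichment in the usual way and call the signal zyxin. I would hesitate if the serum's origin were my only assurance, because a knockout mouse can make antibodies against relatives it still expresses. In cells with little zyxin, a relative such as LPP could then give convincing adhesion staining. Here, though, the deleted cells share the parental background and the coverslip, still form adhesions, and do not stain. That already ties the signal to zyxin under these conditions, so I have no reason to add family-wide blots or adsorb the serum.

I will draw adhesion masks from the vinculin channel, so that zyxin brightness does not influence which regions I choose. After subtracting background and excluding saturated images, I will divide mean zyxin intensity within each mask by that in nearby cytoplasm. I will average by cell and then by independent culture. If the ratios are consistently above one, I will report enrichment at focal adhesions and illustrate it with a field containing both populations.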